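A score that responds to a side property singles out whatever is rich in that property. Neanderthal ancestry can look favoured in genome regions that seldom recombine, probably because inherited segments there are longer and easier to detect. Ease of detection then passes for natural selection.

Likewise, a microscope that senses height with a hovering pipette flies lower over strongly charged surfaces. A weakly charged coating on them looks too thick, because charge has entered the height reading.

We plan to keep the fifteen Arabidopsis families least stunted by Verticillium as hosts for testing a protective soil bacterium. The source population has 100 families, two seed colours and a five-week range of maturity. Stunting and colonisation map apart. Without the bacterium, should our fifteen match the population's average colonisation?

Choosing on one score also chooses whatever accompanies it. Here rapid development, like charge or segment length, accompanies a high score. Slow families tend to be more stunted and less colonised, so expect our fifteen to run above average for fungus. A population baseline would then understate protection.

Despite separate loci, relative height and colonisation can correlate at about +0.3, probably through development.

1. Record days to maturity in mock-inoculated plants.
2. Measure relative height, and plate shoot tips at first fruit maturity.
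3. Multiply maturity's correlations with these two traits. A positive product predicts extra colonisation among the least stunted.
4. Take the baseline from the chosen families themselves, inoculated without the bacterium.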